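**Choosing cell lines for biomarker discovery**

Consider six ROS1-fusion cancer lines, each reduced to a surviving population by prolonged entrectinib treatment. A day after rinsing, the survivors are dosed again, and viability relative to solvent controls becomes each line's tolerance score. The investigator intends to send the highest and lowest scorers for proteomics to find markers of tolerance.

A high score may simply mean that ROS1 was still off in the solvent controls, leaving the second dose little to inhibit. The proteomics could then identify markers of slow recovery.

This possibility needs checking in each line. Measure the phosphorylated fraction of ROS1 at dosing and readout, using untreated parents and survivors kept on entrectinib as references. Where it remains low, follow it for about two weeks and rescore at the first sign of full recovery. Record that interval when selecting lines, because time off drug also erodes tolerance.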